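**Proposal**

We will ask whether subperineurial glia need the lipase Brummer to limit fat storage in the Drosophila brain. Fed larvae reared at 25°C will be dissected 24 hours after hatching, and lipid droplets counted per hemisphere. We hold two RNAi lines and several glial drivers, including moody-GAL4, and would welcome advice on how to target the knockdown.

**Review**

Whichever driver you pick will be your sole definition of a cell type. Such labels come from limited surveys, and other lineages often share them. In the mouse abdominal cavity, the "macrophage" marker CD115 also appears on apparent dendritic cells, inflating macrophage counts.

Your natural choice has this problem. At your stage, moody-GAL4 reaches most subperineurial glia but also nearly half the neuropil glia. Extra droplets could reflect lipase loss in either, and you would attribute them all to the first.

Choose by counting. Cross each candidate to UAS-histone-RFP under your rearing conditions, stain for Repo and image whole hemispheres. Assign glial nuclei by position and shape before scoring RFP. If you use moody-GAL4, name both populations in the aim, or test whether the effect persists when a verified GAL80 line spares neuropil glia.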